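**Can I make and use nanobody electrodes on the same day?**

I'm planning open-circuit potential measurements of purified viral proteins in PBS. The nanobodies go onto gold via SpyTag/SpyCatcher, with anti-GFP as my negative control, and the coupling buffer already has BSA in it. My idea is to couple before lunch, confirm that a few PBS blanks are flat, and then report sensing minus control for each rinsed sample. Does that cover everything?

**Best answer**

Add one night to your schedule. Rinse the coupled electrodes with coupling buffer and then 1× PBS, and refrigerate all of them, sensing and control, overnight at 4 °C in 1× PBS containing 10 nM lysozyme.

The reason is that BSA doesn't keep this control inert. Exposure to nontarget protein leaves its potential higher, although the protein itself looks to be gone after washing. Your targets lower the sensing potential, so sensing minus control turns that increase into apparent binding. It can enlarge a real response or supply one where nothing bound. You could get perfectly flat blanks all afternoon and still have this error, since it takes protein to provoke it.

The soak suppresses the shift, and you'll still get a target response. Include an irrelevant protein on the sensing electrodes as well. They should barely react after soaking, whereas untreated ones can drop a few millivolts. Plot the two electrodes individually before combining them, and call a sample positive when it lies more than three standard deviations beyond the mean control response.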